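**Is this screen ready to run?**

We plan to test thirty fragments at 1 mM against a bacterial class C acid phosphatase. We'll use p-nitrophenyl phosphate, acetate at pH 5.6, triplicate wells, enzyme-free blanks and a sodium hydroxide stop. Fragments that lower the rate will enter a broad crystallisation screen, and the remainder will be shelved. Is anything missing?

**Best answer**

Each fragment gets one chance, in one environment, although you'll use the winners in many. A molecule's effect can differ between environments, even in direction, so failing once doesn't establish that it fails everywhere.

Here you're sampling only the acidic optimum. A ligand can activate this type of phosphatase there and inhibit it at pH 8. This is unexplained and may be uncommon, but your rule would shelve that ligand unnoticed.

Add a matching plate in Tris at pH 8, with the same salt, magnesium and detergent. Check that the reaction is linear, and let it run longer if the colour is faint. Keep your stop step, and score each plate against its own vehicle wells. Follow up any stimulation with a dose series across pH, and shelve only fragments that inhibit on neither plate.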